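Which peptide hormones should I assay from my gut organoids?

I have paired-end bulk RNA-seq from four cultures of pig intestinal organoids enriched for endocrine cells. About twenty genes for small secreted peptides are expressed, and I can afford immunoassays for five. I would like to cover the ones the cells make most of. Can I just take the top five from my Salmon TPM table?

Rank them by depth over the coding sequence (CDS) instead. Some peptide genes collect most of their reads in a long 3′ untranslated region, so whole-transcript TPM can promote a hormone that is barely made. Align to the genome with a splice-aware aligner, then divide the aligned bases between start and stop codons by CDS length, counting overlapping mates once. Divide by the summed depths of all coding genes and average across cultures. Before buying kits, confirm that reads cover each leader's mature peptide region. This correction is reasoned but unbenchmarked, so check the medium by mass spectrometry if possible.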